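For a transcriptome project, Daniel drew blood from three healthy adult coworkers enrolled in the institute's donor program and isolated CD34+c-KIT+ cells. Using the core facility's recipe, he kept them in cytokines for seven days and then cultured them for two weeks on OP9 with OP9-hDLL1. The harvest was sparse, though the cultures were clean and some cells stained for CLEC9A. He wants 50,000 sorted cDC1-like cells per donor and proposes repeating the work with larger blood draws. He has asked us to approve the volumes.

We recommend changing the culture before taking more blood. Sparse harvests are a plausible result of applying this recipe to donors who have not been mobilized. Their progenitors can fail to proliferate in cytokines alone, and OP9-based layers may support them weakly. Larger draws would feed more cells into the same inefficient steps.

Immediate coculture with human bone marrow mesenchymal stromal cells (MSCs) and OP9-hDLL1 offers on the order of 100-fold expansion. Relative to his present feeders, that is roughly a tenfold gain in live cells, with a greater percentage carrying cDC1 markers. The repeat should run as follows.

1. Trypsinize both feeders (0.05%) on the eve of the draw, and expose MSCs to 16 Gy and OP9-hDLL1 to 30 Gy.
2. Distribute them into round-bottom 96-well plates at 2,250 MSCs to 750 OP9-hDLL1 per well, using IMDM plus 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.
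3. Clear nonadherent feeders with a gentle rinse at 24 hours. Sort CD3−CD19−CD34+c-KIT+ cells and plate 1,000 per well that same day.
4. Provide cytokines at these ng/mL concentrations: FLT3L 100, SCF 5, TPO 5, GM-CSF 5, IL-7 1 and M-CSF 0.5.
5. Swap half the volume for fresh cytokine medium every sixth or seventh day.
6. Sample wells from day 14 through day 21 to find the best harvest time.

The benefit has a narrow evidence base and is not consistent across laboratories, so Daniel should confirm it in a small run with his current feeders alongside.

That run also sets the blood volume. He needs 50,000 ÷ (XCR1+CLEC9A+ cells per progenitor × fraction recovered by sorting) progenitors, and can assume about 15,000 per 100 million mononuclear cells. Extra progenitors go into extra wells. For sequencing, he should sort on that same gate. A CD141 sort would admit CD14+ cells, and an unsorted harvest would add cDC2-like transcripts too.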